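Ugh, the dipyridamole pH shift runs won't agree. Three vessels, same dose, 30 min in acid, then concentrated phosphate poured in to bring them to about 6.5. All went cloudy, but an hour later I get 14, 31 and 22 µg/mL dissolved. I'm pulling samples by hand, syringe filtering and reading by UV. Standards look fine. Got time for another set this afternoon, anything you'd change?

I'd change the phosphate addition first. Pouring creates local patches of high pH, so each vessel can nucleate differently. Add the same volume of prewarmed buffer over about a minute by syringe or pump, at the same spot below the surface, with identical stirring, say 75 to 100 rpm. Check that the drug has fully dissolved beforehand.

Next is the final pH, since dipyridamole's solubility and precipitation rate still depend on it around there. Work out the buffer volume on a blank, aim for 6.50 ± 0.05, and measure each vessel after the shift and at the end. If you still have the earlier vessels, check them now. The lowest pH in the 31 µg/mL vessel would point to this cause.

Sampling could also contribute, through fines passing the filter, adsorption or precipitation after filtering. Use a fresh 0.2 µm hydrophilic PTFE filter each time, discard the first 1 to 2 mL, and immediately dilute a measured aliquot into 0.1 M HCl, with matching standards. Check filter recovery with a standard, and read some undiluted filtrate at 600 nm, where absorbance above the blank indicates particles.

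This afternoon, stagger the vessels by five minutes and sample at 5, 15, 30, 60 and 90 minutes, in triplicate at 60. Scattered triplicates implicate sampling, while tight triplicates with different curves at matched pH implicate nucleation. If that persists, run six vessels and report the spread, or seed each identically if you only need the plateau concentration.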